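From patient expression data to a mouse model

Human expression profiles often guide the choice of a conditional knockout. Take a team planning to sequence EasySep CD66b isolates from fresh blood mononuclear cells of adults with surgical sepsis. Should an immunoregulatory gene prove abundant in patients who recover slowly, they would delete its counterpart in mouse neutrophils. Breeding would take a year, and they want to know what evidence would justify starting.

The team must first establish which cell expresses the gene. In these patients, this isolation yields CD66b-low CD14⁺ monocytic cells alongside CD66b-high granulocytic cells, so a neutrophil knockout could target the wrong lineage.

Stain a few Fc-blocked isolates per outcome group for viability, CD66b and CD14. Count live single CD14⁺ cells however faint their CD66b, keeping monocytes inside the scatter gate. Their RNA share is fr/(fr + 1 − f), where f is their cell fraction and r is their per-cell RNA yield relative to granulocytes. If they could explain the signal, assign it to the mixture. Then try sorting CD66b-high CD14⁻ cells, verifying composition, recovery and activation before remeasuring the gene.

A student might ask, "Why are monocytes captured, and would knowing change the plan?" They probably express some CD66b themselves, although adhering granulocyte fragments are another possibility. Their RNA enters the library in either case, so the plan stands. Start breeding once the signal is traced to granulocytes.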